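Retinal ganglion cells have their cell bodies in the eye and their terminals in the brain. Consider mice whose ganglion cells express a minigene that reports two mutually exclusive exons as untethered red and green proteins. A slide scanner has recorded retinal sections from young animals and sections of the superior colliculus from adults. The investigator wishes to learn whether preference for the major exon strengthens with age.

Ages must be compared within one compartment, retina against retina or colliculus against colliculus. Terminals can show a stronger major-exon bias than somata despite free fluorophore diffusion, which here would mimic maturation. This behavior is known from one fly gene and needs checking elsewhere. Image both sites using the original construct and one with exchanged colors. At each site and age, the geometric mean of their major/minor signal ratios gives the calibrated reporter ratio. A terminal shift in major/minor that keeps its direction after the exchange follows the exon, whereas one that reverses follows the fluorophore.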